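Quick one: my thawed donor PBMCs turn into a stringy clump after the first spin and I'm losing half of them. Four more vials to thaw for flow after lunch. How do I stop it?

That stringy clump is almost certainly DNA from dead cells trapping live ones, so add DNase to your thawing medium.

1. Warm RPMI with 10% FBS to 37°C and add DNase I at 0.1 mg/mL or Benzonase at 25 to 50 U/mL. Leave out EDTA, which inhibits both.
2. Thaw one or two vials at a time until only a sliver of ice remains. Add the first few mL of medium dropwise, then make up to 10 mL.
3. Spin at 300 g for 10 minutes at room temperature.
4. Flick the pellet loose before adding liquid, then resuspend gently in 1 to 2 mL of nuclease medium. Leave for 10 to 15 minutes at 37°C.
5. Wash, filter through a 70 µm strainer and count. Use protein-free PBS for a fixable viability dye, then FACS buffer with 2 mM EDTA.

If a clump still forms, give it another 10 minutes with fresh enzyme before filtering, since pulling it out takes your cells with it. If you can't borrow any nuclease by lunch, dilute promptly, wash in buffer with 2 mM EDTA and filter, accepting some loss.

Try one vial first. Viability below about 70% despite a quick thaw suggests freezing or storage damage, so prioritise your essential panel.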